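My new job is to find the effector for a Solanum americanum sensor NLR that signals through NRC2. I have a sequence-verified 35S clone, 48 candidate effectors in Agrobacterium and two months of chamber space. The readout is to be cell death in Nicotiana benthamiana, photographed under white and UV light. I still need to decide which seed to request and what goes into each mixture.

What actually produces the readout? The sensor can't kill alone, so I'd be plugging it into another species' circuitry. A part that is held in check at home may switch that circuitry on just by being there.

In ordinary plants, my sensor would meet N. benthamiana's NRC helpers. If it activates them spontaneously, I'd have 48 apparent hits and no information. I'd be tempted to blame 35S and lose weeks recloning, although a gentler promoter may leave the death untouched. I can't tell from the sequence whether this sensor is one of those.

So I'll request both wild-type and nrc2/3/4 seed, and try the sensor by itself in each. If only wild type collapses, I'll work in the knockout and supply the helper myself. S. americanum NRC2 is my first choice, provided it is quiet both alone and with my sensor, and gives death with a known compatible sensor and effector. Each test mixture will then hold sensor, helper and one effector, starting at OD600 0.2 and scored on day three. I'll omit the effector for my negative control, and retest hits with an unrelated sensor and the same helper, which should leave the tissue alive.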